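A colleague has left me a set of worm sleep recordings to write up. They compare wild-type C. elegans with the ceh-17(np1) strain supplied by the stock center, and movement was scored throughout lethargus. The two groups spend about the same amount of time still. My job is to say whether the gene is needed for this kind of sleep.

For now, I can say only that this strain has similar total quiescence. The comparison tests its entire genome, which includes fln-2(ot611). Either that allele or another passenger masks a deficit that shows once ceh-17 is outcrossed, and extra animals cannot fix that bias.

I need to genotype fln-2 in the mutant, the controls and the mating males. Then I will backcross to verified wild type, confirm that np1 stayed and ot611 went, and record the old stock, the new line and wild type under identical conditions. Lower quiescence in the new line alone would indicate a modifier, without proving that it is fln-2.

While the crosses grow, I can plot each sleep bout against the motion bout before it. Longer activity normally brings longer sleep, but this compensation is impaired in both ceh-17 backgrounds. I will test the genotype-by-motion-duration interaction with animal as a random effect. Before attributing any defect to the gene, I also want rescue or a second allele.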